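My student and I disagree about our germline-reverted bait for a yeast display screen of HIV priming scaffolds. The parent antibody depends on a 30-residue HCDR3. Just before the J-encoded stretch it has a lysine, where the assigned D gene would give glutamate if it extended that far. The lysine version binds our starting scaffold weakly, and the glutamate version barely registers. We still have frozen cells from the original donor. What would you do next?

Most people would thaw those cells and build a better lineage tree. At best, that reveals one person's recombination event, while your scaffold must engage the junctions that many people generate. Picking lysine because it binds is also risky, since a mature residue can make a poor scaffold seem good enough.

Get deep heavy-chain datasets from several HIV-unexposed donors instead. Revert the clearly templated residues, then write a pattern spanning the D motif to the end of HCDR3. Anchor that end, keep the spacing, and put a wildcard where the lysine sits. Accept germline or mature residues at mutated D positions, and anything at the V-D junction. Look at 30-residue loops first, adding other long loops if you find few matches.

Count every amino acid at the wildcard, once per clonotype per donor, and build your bait with the commonest. It may be neither lysine nor glutamate, and you should keep it even if binding vanishes. Check that no single donor decides the outcome. This choice has not been shown to improve human priming, so challenge your selected scaffolds with a range of natural junctions too.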